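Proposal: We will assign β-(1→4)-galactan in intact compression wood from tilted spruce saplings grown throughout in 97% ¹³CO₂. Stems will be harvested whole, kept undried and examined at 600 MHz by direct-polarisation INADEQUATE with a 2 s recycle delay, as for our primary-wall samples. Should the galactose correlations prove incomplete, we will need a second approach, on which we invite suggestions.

Review: Incomplete correlations usually suggest too few adjacent ¹³C pairs, but lifelong growth at 97% rules that out. My concern is that the method selects for a behaviour that the target showed in different surroundings. Mobility depends on a polymer's environment, and a chain that gives sharp lines in a wet, loose matrix can give weak, broad ones in a tight, disordered one.

Your fast recycling favours mobile chains. In severe pine compression wood, galactan is relatively immobile and disordered even without drying, and overlaps cellulose, so INADEQUATE with either kind of polarisation recovers only fragments. I suspect the same of spruce, in which case longer runs would waste your allocation, but the evidence comes from one pine species.

Please compare a 1D cross-polarisation (CP) spectrum with direct-polarisation spectra at 2 s and 20 s delays. Sharp galactan signals favoured at 2 s would justify persisting with INADEQUATE. If the carbohydrate signals stay broad, move to CP proton-driven spin diffusion with 30 ms mixing, which keeps cross peaks mostly within a residue. Record the galactan-poor opposite wood from the same stems identically. Subtract its slices from the compression-wood slices at the galactose C4 shifts, 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones. Scale initially on cellulose C4 at 89 ppm, and assign only peaks that hold their positions as the scale varies.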